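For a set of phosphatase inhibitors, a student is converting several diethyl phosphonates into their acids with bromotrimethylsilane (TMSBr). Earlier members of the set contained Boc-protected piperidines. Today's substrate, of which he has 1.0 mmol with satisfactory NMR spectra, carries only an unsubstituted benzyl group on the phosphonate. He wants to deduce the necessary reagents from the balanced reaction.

The usual treatment, TMSBr followed by hydrolysis, has the drawback of leaving ethyl bromide in the reaction mixture. One millimole of diester consumes two of TMSBr and releases two of ethyl bromide. Forming an N-ethyl impurity also requires an amine, such as one freed from Boc, and that combination warrants thiol silica plus triethylamine. This benzyl compound contains no nitrogen or nucleophilic side group, so no trap is required. He should use excess TMSBr alone, evaporate after complete cleavage, and stir the residue in aqueous methanol for an hour.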